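Drug sensitivity screening is meant to find bloodstream trypanosomes that are short of mitochondrial ATPase. Growth won't reveal them, because they can lose most of the enzyme and multiply normally. Blocking its ATP supply does, possibly because the few remaining complexes can't cope with rationing. My general note is that thriving cells may hold very little of something essential.

That bears on next week's gel.

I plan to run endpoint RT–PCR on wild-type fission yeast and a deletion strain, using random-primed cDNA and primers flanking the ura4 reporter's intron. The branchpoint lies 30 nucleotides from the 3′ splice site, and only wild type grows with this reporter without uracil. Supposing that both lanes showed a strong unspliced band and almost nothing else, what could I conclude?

I'd be expecting a visible amount of product on the strength of survival alone. Wherever demand is small, survival is compatible with amounts that a direct assay barely registers.

My growing wild type is the counterpart of the depleted trypanosome, with Ura4 in place of ATPase. It splices this intron poorly, yet well enough to live. The mutant falls below that need, but both amounts can be too faint for my gel. Calling the strains equal, or the plates wrong, would throw away a real defect. And although a further squeeze helps the trypanosome screen, my gel needs the opposite.

I could conclude only that the comparison was below detection, provided an efficient 12-nucleotide control gave its spliced band. Plates and gels need separately chosen reporters. I'll test 12, 16, 21 and 30 nucleotides in both strains, retain 30 for growth, and use for RT–PCR an intermediate construct with obvious wild-type product and clearly less in the mutant, whether or not both grow.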